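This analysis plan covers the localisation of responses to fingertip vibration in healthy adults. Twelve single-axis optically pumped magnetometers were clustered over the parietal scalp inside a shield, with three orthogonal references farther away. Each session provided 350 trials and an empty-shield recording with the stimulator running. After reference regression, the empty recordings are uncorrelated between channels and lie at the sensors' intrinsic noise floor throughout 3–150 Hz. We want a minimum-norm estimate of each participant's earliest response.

The deciding step is to inspect what survives reference regression, and here the empty recordings contain only sensor noise. We will therefore use the standard pipeline.

Small arrays in passive shields often retain strong, nearly uniform interference. In those conditions, homogeneous field correction can improve the signal-to-noise ratio even while sacrificing about half the sensor amplitude. Our channels share no such residue, so the projection would discard brain signal and three data dimensions with practically no environmental noise to remove.

We will notch out mains frequencies, filter at 3–150 Hz, exclude bad channels and regress out the references. We will then epoch, estimate the baseline covariance and compute minimum-norm maps with the unmodified lead field.

Response quality will be reported at sensor and source levels as the absolute difference between peak and baseline means, divided by the baseline standard deviation. Each maximum will be checked against the postcentral anatomy and a map of lead-field norms. Maxima in poorly sensed cortex, particularly at the array's border, will be flagged as unreliable.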